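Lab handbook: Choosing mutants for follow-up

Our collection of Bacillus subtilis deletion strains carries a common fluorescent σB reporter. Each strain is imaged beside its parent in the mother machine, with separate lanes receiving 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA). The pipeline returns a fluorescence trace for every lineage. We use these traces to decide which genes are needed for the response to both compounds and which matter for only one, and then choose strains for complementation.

1. Set time zero to drug arrival, measured with dye. Tubing can add nearly an hour.
2. Give the compounds different recording lengths. CCCP induction is half-maximal at around 20 minutes and transient, while MPA induction is half-maximal at around 190 minutes and sustained. At one hour, even the parent looks unresponsive to MPA, so a gene needed for both responses could be labelled CCCP-specific.
3. Image MPA lanes every 10 minutes for 10 hours or more. The quoted times come from a single setup and need checking here.
4. Find where the parent's (mean − baseline)/(maximum − baseline) holds above about 0.9. Budget 6–8 hours, although that range is extrapolated.
5. Average four to six plateau frames per lineage and subtract its pre-stress value. Check that each mutant's trace is also flat, since one that is still climbing may merely be delayed.
6. Measure CCCP responses at their peak, because a late window would miss them.
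7. Compare against DMSO and ΔrsbP lanes, and recalculate without dying cells or crowded channels, which create false peaks. Only then shortlist genes.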